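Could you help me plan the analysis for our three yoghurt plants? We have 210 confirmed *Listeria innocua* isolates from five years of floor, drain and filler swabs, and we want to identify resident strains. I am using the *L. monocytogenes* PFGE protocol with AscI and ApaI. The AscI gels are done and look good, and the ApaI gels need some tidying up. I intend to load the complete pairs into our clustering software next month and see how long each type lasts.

The most important change is to admit every isolate with an acceptable AscI pattern. Entire *L. innocua* clones can be untypeable with ApaI, and they may be your main residents. Loading only complete pairs could remove most of a collection and make years of residence look like a much shorter stay.

1. **Build the groups now.** Cluster the AscI patterns using Dice similarity, UPGMA and a position tolerance of 1.5%, and put indistinguishable patterns together.
2. **Allow one ApaI repeat.** Use a fresh plug, digest another slice with AscI, and include a known ApaI-cutting control. The XbaI size standard cannot serve this purpose. Troubleshoot the run if the control fails, or the plug if both enzymes fail.
3. **Treat reproducible failure as a result.** When the control and AscI digest work but ApaI fails again, record "ApaI non-typeable" and retain the isolate without further repeats.
4. **Name the pulsotypes.** Combine the AscI type with the ApaI pattern or non-typeable status, keeping "not tested" apart. Flag isolates that share an AscI pattern but differ in typeability as possible relatives. Count isolates before and after any combined analysis to catch silent exclusions.
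5. **Verify the groups.** Common failure is no proof of identity, so choose representatives across plants and years for MLST or genome sequencing. MLST may separate less than AscI, whereas genomes resolve more.
6. **Score each plant separately.** Set the threshold beforehand, for example recurrence spanning six months or longer. Identify calls supported by one enzyme, and consider reintroduction.
7. **Audit the outcome.** Cross-tabulate ApaI failures against AscI type and run. Failures that stay with a type suggest biology, and those confined to a run suggest a technical fault. Explain every type that is persistent by AscI alone but absent from your final list.

The evidence comes from only a few plants, so report your own failure rate. The single repeat is a practical limit, and methylation is a plausible but untested explanation.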